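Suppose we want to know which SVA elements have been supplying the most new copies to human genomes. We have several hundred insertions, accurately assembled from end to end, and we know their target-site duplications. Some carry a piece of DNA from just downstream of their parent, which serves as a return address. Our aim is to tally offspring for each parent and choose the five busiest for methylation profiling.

Your ranking depends on which addresses you read. Demand 30 uniquely mapping bases, and a productive parent can vanish. Its offspring may carry only its target-site duplication, as little as nine bases or so. Match such fragments to the sequence immediately following the tails of closely related candidate parents, using unrelated flanks to gauge coincidence. Its longer addresses may map repeatedly because other offspring are already in the reference. Eliminate hits with a trailing poly(A), or inside another SVA insertion, to find the original. Then rank the parents, both with and without short matches.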